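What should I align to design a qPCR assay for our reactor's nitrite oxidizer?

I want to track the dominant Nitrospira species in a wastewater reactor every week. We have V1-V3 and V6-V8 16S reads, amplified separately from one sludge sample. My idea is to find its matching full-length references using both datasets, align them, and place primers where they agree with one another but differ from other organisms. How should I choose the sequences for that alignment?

Spurious references in the alignment could make you reject good primer sites, and using both datasets together can introduce them. A joint reconstruction fits read abundances, so it may account for regional PCR bias by including references that amplify in just the overrepresented region. Read errors add close neighbors. A fair share of species are consequently better resolved by one amplicon.

Fit the whole sludge community with V1-V3 only, V6-V8 only and both, under the same settings. Each time, retain all reference groups belonging to your species, spread each group's frequency evenly across its members, and scale the resulting values p to total one. Compare the effective numbers of candidates, exp(−Σ p ln p), and keep all three in your assay records. Build a provisional alignment from the run with the fewest.

That choice is not proven to give the right sequences, and your Nitrospira may not be in the database. Before buying oligos, verify the candidates against both amplicons, and favor binding sites that your own reads cover.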